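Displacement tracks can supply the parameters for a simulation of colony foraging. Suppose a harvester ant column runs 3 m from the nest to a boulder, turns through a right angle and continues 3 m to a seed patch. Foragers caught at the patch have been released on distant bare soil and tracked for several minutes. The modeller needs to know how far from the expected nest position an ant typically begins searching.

This homing error depends chiefly on which point is chosen as the start of search. Choosing the first sharp turn can exaggerate it, because an ant from a bent column may still have another leg to run. The change of leg requires neither pheromone nor a recognised view.

Begin by mapping the route onto the release site, with the patch at the release point. Cut tracks at turns greater than 60° that last at least 20 cm. For each successive segment, take the headings θ of the n ants and calculate r = √[(Σcos θ)² + (Σsin θ)²]/n. A Rayleigh statistic nr² above about 3 indicates a shared direction.

Next, compare that direction's 95% confidence interval with the legs and with the bearings to the bend, nest and release point. Agreement with the inner leg supports continued retracing. Length is a poor guide, as ants may turn two-fifths to four-fifths of the way to the boulder's mapped position.

Measure error from the start of the first scattered segment to the mapped nest. Evidence for switching is limited to one species, so check each colony before fixing the parameter.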